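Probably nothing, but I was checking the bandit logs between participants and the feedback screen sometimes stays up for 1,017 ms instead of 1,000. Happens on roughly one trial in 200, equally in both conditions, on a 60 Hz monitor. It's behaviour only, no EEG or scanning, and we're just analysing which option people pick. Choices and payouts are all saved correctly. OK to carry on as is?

Yes, carry on as is. A frame at 60 Hz lasts about 16.7 ms, so 1,017 ms means the feedback stayed up for one extra refresh. An occasional dropped frame is normal on an ordinary computer.

An extra 17 ms on one trial in 200, spread equally across conditions, won't matter for which option people pick. Keep those trials in the analysis, and leave the code alone while you're collecting.

If you'd like to mention it in the methods, you could write, "Feedback was displayed for 1,000 ms, with one additional frame on approximately 0.5% of trials."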